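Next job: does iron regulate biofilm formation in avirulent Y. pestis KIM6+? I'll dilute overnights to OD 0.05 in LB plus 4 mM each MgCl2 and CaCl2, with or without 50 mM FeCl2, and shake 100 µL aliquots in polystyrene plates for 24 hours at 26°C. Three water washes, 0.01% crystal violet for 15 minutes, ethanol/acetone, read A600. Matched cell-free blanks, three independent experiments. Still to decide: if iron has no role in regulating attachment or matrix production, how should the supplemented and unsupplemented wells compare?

The comparison depends on what 50 mM FeCl2 does to the medium. LB already contains roughly 10 µM iron, enough for growth, so you are adding several thousand times more, far beyond saturating iron sensing.

In shaken wells, Fe(II) oxidizes and hydrolyzes, releasing about two protons per iron. That is potentially 100 mM acid against LB's buffering of roughly 10 mM per pH unit. Oxidation slows as the pH falls, but converting even a fifth should bring it to around 5 or below, while leaving tens of millimolar ferrous iron. Phosphate, at a few millimolar, will also precipitate. These changes should begin within minutes to hours, whereas your inoculum needs several doublings of roughly two hours each. Growth inhibition is therefore likely to be severe.

Precipitate could also distort the reading. Oxidizing that fifth gives roughly 100 µg of solid per well, against perhaps 50 µg of dry cells in a healthy culture. Your blanks will subtract much of its signal, though imperfectly, and cannot correct for missing growth.

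Even with no regulatory role for iron, expect much less blank-corrected staining in supplemented wells, possibly near zero, with rusty deposits adding scatter. Check whether 50 µM was intended. Use fresh FeCl2 at roughly 10 to 100 µM in buffered medium, and confirm comparable pH and viable counts, since precipitate can inflate OD. Because LB is already iron-replete, include a mild chelation and iron add-back comparison. Only where growth matches should no regulation mean similar staining.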